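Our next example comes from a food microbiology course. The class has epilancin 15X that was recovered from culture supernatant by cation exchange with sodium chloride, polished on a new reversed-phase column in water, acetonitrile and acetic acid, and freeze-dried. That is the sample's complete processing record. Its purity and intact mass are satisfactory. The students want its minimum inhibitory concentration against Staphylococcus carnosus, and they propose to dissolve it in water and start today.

An MIC comes from exposing equal inocula to falling concentrations of a compound and finding the lowest that prevents visible growth. With a cationic peptide, the compound is always a salt, whose anions come from the solutions it has passed through.

That history matters when it includes trifluoroacetic acid, whether in an HPLC solvent or in cleavage from a synthesis resin. Trifluoroacetate survives freeze-drying as a counterion and can make an epilancin appear considerably less active, even in amounts the bacteria would not notice. In that case you would lyophilize from 2 mM HCl at least three times before making a stock.

Now read our record. The peptide came from a culture, and the acid on the column was acetic. It has never met TFA, so there is no trifluoroacetate to remove. An exchange would cost most of a week and some peptide for no reason. The students are right to go ahead.

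They should dissolve the solid in sterile water and determine the peptide concentration, since the weight of a powder includes counterions and moisture. Next, they prepare a twofold series in brain-heart infusion broth, arranged so that the final concentrations run from 20 down to about 0.01 µM. They add bacteria to a final density of 10⁵ CFU/mL. Each plate needs wells without peptide to show that the cells grow, and wells without cells to show that the broth is sterile. They set up replicates, incubate at 37 °C for 18 hours, and record the lowest concentration that stays clear.

They can then read the result in the ordinary way. Replicates that differ by one dilution are within the normal scatter of this assay. If the controls behave, they report the MIC along with the strain, the medium and how the peptide was purified.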